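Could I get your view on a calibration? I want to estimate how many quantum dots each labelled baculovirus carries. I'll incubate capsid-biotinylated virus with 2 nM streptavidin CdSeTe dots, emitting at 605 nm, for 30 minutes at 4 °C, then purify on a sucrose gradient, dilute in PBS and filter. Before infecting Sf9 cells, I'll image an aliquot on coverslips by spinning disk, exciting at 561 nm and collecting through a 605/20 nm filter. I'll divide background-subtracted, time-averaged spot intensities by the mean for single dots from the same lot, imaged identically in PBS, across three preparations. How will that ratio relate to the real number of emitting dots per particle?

Intensities add, so the ratio should give the number of emitting dots per particle, with blinking averaged into both measurements. Your filter is narrow, though, so could attachment move the emission out of it? The wavelength is set by the nanocrystal's size and composition, and binding happens outside its shell and coating. For a band roughly 30 nm wide centred on your filter, even a 2 nm shift would change the signal by only a percent or two. A serious error would need something like etching or tight packing, and neither is likely with streptavidin-coated dots in PBS. So the calibration holds, and a ratio of three means about three emitting dots.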